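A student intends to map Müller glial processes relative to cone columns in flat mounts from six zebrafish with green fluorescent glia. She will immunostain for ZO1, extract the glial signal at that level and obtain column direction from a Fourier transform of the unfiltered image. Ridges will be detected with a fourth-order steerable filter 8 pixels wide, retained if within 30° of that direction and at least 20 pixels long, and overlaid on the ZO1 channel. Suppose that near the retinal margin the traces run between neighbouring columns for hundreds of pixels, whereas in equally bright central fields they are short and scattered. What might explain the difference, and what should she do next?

The signal first passes through extraction at the ZO1 level. A tilted or wrinkled surface could leave processes outside the selected plane and break up traces, but equal brightness makes gross signal loss centrally unlikely.

The Fourier step then supplies one direction. Where columns are poorly ordered, as in the larval remnant of central retina, that direction means little, so fragmentation could reflect cone packing as well as glial shape.

Finally, the filter discards ridges that are short or misaligned. Could this manufacture bands? A 60° window retains about a third of randomly oriented segments, so the survivors will always look somewhat parallel. However, an 8-pixel filter and a 20-pixel threshold cannot readily join them into traces hundreds of pixels long that stay between columns. The central fields also underwent the same selection without producing bands.

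The likeliest explanation is a real regional difference, with glial processes forming continuous bands between the ordered columns near the margin and a less aligned network centrally. She should confirm this in the raw stacks, compare column order in the ZO1 channel, and repeat detection with the window rotated by 90°. She can then quantify trace length and band thickness against distance from the margin in each fish.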